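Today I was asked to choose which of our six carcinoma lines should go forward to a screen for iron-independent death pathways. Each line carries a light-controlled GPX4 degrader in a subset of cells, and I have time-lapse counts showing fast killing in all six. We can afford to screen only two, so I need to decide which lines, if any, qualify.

Normally I would shortlist whatever still dies in deferoxamine, but it penetrates so poorly that acutely triggered cells can die while their neighbors are spared. Extra hours of soaking are unlikely to help, and I could end up screening an artifact. I'll instead illuminate each line in cell-permeable 2,2′-bipyridyl at 100 µM, tracking premarked expressing cells separately against vehicle. Any line whose expressing cells are rescued leaves my shortlist. Experience elsewhere is inconsistent, so I'll compare both chelators in every line, with dark controls to catch bipyridyl toxicity.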